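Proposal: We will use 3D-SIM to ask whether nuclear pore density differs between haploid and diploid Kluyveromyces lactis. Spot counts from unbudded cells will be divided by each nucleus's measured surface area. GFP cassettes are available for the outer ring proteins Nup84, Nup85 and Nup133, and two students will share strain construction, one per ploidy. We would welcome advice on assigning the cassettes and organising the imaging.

Review: Larger diploid nuclei are the obvious objection, but dividing by area deals with that. The open choice of cassette matters more, because it decides which piece of a complex represents the whole. Different pieces can return different totals for the same complex. Should the students choose differently, any such gap, upward or downward, would be credited to ploidy.

Fission yeast shows reproducible, unexplained differences in pore counts between tagged nucleoporins, which matching brightness or subcomplex doesn't prevent. I can only suspect this in your species, but a common place in the outer ring is no assurance.

Have both students use one cassette, tagging both copies in the diploid. Image the two ploidies together in each independent experiment, and divide every density by that experiment's haploid mean. Before adopting a second cassette, measure its own replicated haploid baseline beside the first, which should reveal any offset. Then confirm the ploidy effect by comparing the two markers' diploid-to-haploid ratios.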